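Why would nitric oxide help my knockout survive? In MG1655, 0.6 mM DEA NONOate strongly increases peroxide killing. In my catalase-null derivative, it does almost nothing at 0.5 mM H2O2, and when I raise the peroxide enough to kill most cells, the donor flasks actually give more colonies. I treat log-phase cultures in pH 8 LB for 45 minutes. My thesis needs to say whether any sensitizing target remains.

**Best answer:** One probably does remain, and you need less donor to see it. Try 0.06 mM with 0.5 mM H2O2.

That small dose already shuts down respiration, favoring the reduced iron that drives Fenton damage. Going tenfold higher pays off in MG1655 because it also inhibits catalase. Your knockout has no catalase to inhibit, so the protective action of excess nitric oxide can offset the damage or outweigh it. Changing only the peroxide leaves that problem in place.

Test donor at 0, 0.06, 0.15 and 0.6 mM against H2O2 at 0, 0.25, 0.5 and 0.75 mM. Score each pair as I = log10[S(both) / (S(donor) × S(H2O2))], with S being the fraction surviving. At 0.5 mM peroxide, expect negative scores, meaning sensitization, for 0.06–0.15 mM donor. Your extra colonies should correspond to a positive score. An additional fre deletion should largely remove the low-dose effect.

In the thesis, note that the protective mechanism is unsettled and that these peroxide concentrations far exceed physiological estimates.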